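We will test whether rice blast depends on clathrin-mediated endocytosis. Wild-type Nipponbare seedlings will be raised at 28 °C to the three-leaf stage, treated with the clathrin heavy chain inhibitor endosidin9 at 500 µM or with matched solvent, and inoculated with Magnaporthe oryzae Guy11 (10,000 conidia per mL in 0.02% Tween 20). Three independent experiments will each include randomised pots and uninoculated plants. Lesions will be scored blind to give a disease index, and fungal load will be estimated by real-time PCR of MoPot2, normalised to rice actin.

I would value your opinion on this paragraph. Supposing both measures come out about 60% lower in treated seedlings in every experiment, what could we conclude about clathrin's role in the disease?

I picture a rice cell as endosidin9 arrives. The compound binds clathrin heavy chain, but it is also a protonophore. Within minutes, protons leak across my membranes, my mitochondria uncouple, ATP falls and my cytoplasm acidifies. Endocytosis stops, but secretion and ion transport suffer too. Could this be minor? It happens at around 10 µM in plant cells, so even if only a few percent of the applied 500 µM reaches me, I am affected. When the fungus penetrates roughly a day later, I am either still stressed or recovering, with endocytosis possibly restored. The solvent control experiences none of this, and green uninoculated leaves would not exclude it.

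Now I am a conidium landing on that leaf. I must germinate, build an appressorium and generate enormous turgor from my own reserves, while sitting in a droplet that dissolves any residue. My mitochondria are also vulnerable to uncoupling, and I have my own clathrin. I could fail before the host's endocytosis ever matters, lowering lesions and MoPot2 together.

So I would conclude that endosidin9 treatment reduces blast by about 60%, but could not attribute that to clathrin in either organism. Uncoupling is a likely and sufficient explanation. I would switch to ES9-17, the analogue lacking protonophore activity, at a dose shown to block FM4-64 uptake in rice sheath cells without depleting ATP. I would add an uncoupler comparison and check fungal germination and appressorium formation. Assigning the effect to host clathrin would need inducible genetic interference in rice, challenged with untreated fungus.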